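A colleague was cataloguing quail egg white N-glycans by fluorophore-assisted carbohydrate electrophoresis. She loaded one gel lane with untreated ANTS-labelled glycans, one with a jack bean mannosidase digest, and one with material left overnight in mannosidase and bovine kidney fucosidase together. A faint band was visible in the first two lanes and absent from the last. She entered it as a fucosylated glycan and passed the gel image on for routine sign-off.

Review: I would return this entry, because a glycan ending in GlcNAc and lacking fucose could give the same three lanes. Its GlcNAc would block mannosidase in lane two. In lane three, β-N-acetylglucosaminidase carried in the kidney preparation, at up to around 0.2%, could lift that block and let mannosidase finish. A faint band holds little substrate, and the enzyme had all night.

Two additions matter most. She should repeat the gel with a glucosaminidase-only lane, alongside untreated, mannosidase-only and fucosidase-only lanes. Faster migration after glucosaminidase would reveal terminal GlcNAc. She should also determine the glycan's mass, since one molecule can carry both residues. The composition must include a 146.06 Da fucose, as distinct from an extra 203.08 Da GlcNAc, for her label to stand.

I cannot say that her vial is contaminated. She can find out by giving a fucose-free, GlcNAc-capped standard the same fucosidase dose and time, at a similar substrate amount, and looking for GlcNAc loss. Meanwhile, the band should be listed as mannosidase-resistant, with fucosylation unconfirmed.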